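Look at a stained bacterial culture well and you may see a purple ring at the waterline and a film on the floor. The standard assay dissolves both together, so a heavy ring can bury a substantial increase in the film.

Now picture an inner-ear hair cell loaded with calcium dye. When its sensory channels close, the base dims but the top stays bright, probably because organelles trap dye there. Measure the whole cell and you understate the fall. Both measurements lump a responding part with one that behaves differently.

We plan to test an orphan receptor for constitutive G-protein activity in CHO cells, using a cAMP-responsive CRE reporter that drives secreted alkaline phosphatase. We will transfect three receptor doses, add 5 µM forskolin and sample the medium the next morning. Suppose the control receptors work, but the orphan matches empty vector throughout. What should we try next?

Ask what feeds that single reading, because a combined output can conceal changes in its inputs. Our ring and film are Gs and Gi. Worse, they push cAMP in opposite directions, so a receptor activating both could be discarded as silent. That can happen in HEK293T cells, and we should suspect it here.

You can photograph the floor of a well or outline the base of a cell, but these pathways share one output, so you must separate them by intervention. Flatness excludes neither, even with reporter headroom. Calibrate forskolin in CHO cells, then titrate receptor at zero, submaximal and high concentrations, starting from 0, 5 and 50 µM. Stimulation that turns into suppression suggests dual coupling. Next, at submaximal forskolin, use pertussis toxin to remove Gi and look for a rise above matched vector. Finally, knock out Gαs/olf, confirm that forskolin still gives a usable signal, and look for a fall.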